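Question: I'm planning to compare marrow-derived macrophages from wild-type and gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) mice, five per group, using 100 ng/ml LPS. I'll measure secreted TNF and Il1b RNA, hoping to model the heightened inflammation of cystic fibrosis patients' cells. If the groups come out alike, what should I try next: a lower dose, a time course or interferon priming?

Best answer: All three keep the same negative group, whose negativity you haven't measured. When something supposedly switched off carries on, its effects get credited to other processes. Movement researchers meet this when they tell people to stop aiming deliberately: some aiming probably persists, and is mistaken for unconscious learning.

Your instruction to stop is the intestinal FABP promoter, which ought to leave the human rescue gene silent elsewhere. For unknown reasons, it doesn't. These macrophages contain about as much human CFTR RNA as wild-type cells contain mouse Cftr RNA. Nobody should treat functional rescue as proven, but the expected bias is toward missing an effect, and matching responses would not mean that macrophages can do without CFTR.

So change the donors first. Use Cftr-null mice with no rescue transgene and their wild-type littermates. If intestinal obstruction rules that out, use LysM-Cre deletion with Cre-matched controls, and measure deletion efficiency. Then run two RT-PCR assays on DNase-treated macrophage RNA, one for the disrupted mouse region and one for human CFTR, since a mouse assay alone misses the transgene. Confirm the loss with an antibody recognising both species before you adjust the stimulation.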